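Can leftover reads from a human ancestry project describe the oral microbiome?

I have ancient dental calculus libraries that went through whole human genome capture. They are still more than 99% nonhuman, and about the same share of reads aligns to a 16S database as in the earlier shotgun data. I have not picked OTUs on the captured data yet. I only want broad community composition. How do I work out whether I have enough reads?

Yes, they can, but expect only about half as many of those 16S matches to receive an OTU as your shotgun data suggest. Capture can lower assignment even with an unchanged 16S share and so little human DNA. Longer human fragments offer no reassurance either. The cause is unknown.

For each library, multiply the captured 16S count by its shotgun assignment rate, and then by 0.5. If that falls below your target, you probably need more data. Matching the shotgun yield takes around double the depth, but look at duplication first, because rereading the same molecules adds nothing.

The 0.5 is a provisional value for a single round of RNA-bait capture. Since you have both kinds of data, process several pairs identically and replace it with the captured assignment rate divided by the shotgun rate. If there is a drop, screen the rejected reads for host matches, low complexity, and chimeras.

Finally, set rarefaction from assigned counts and compare the pairs at equal depth. The surviving reads should give similar phylum profiles. Test finer taxonomy, diversity, and function separately before pooling.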